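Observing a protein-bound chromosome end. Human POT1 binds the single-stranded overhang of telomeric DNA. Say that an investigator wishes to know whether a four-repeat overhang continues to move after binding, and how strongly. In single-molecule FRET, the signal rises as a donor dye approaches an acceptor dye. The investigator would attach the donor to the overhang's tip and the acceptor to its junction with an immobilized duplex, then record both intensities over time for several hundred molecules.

The customary analysis pools the molecules into a histogram, which obscures brief events. Human POT1 on four repeats gives a stable low peak, suggesting a static, extended overhang, although over half the molecules fluctuate. Better labeling does not cure this, so the essential step is to examine molecules separately.

Begin with the existing construct. Wash out free protein and record 100 ms frames, which resolve POT1's typically subsecond spikes. Inspect a few hundred traces for donor and acceptor intensities moving in opposite directions.

Next, distinguish motion from binding and unbinding. Compare with bare DNA, titrate 1–50 nM POT1 with free protein present, and challenge the complex for 30 minutes with ten-fold excess competitor DNA. The complex is mobile if the fluctuations do not depend on concentration and the bound signal persists.

To enlarge the signal, keep the tip donor and place the acceptor 4.5 base pairs inside the duplex. For this complex, the largest upward swings become roughly twice those at the junction. Deeper is not better, since 7.5 base pairs gives no wider range than the junction. Measure the bound baseline for every construct, as it shifts with placement.

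The tip probably loops back closest to the inner site, but the dyes' orientation or environment could produce the same enhancement. Swap the dyes or measure fluorescence anisotropy before assigning distances or locations.

If the initial traces are quiet, try one acceptor four to five base pairs inside, although its ability to expose wholly undetected motion remains unproven. Apply the binding controls to any swings. If there are none, report no motion detected with those labels at that time resolution.

The result depends on the complex. On six or eight repeats, POT1 alone gives reduced swings even at the inner site. For longer tails or other proteins, compare positions whenever the extent of motion matters. For POT1 on four repeats, use the 4.5-base-pair site and measure swings from individual traces.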